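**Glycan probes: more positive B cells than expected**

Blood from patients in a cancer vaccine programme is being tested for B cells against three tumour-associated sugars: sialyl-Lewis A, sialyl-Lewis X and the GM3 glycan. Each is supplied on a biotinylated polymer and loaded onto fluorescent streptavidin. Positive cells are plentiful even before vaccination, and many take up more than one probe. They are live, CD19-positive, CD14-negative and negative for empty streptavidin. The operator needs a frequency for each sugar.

Sialylated probes can bind cells through Siglecs as well as through antigen receptors. A B cell that does so holds the glycan itself, so it passes dump, decoy and dual-colour gates. Keeping all such cells overstates the response, and dropping them all may remove specific ones.

**Main remedy.** Block the receptor before staining. All three sugars carry α2,3-linked sialic acid, making anti-Siglec-9 a sensible first candidate. Its support is slight and comes from group B streptococcal capsules, so test blockers afresh for these glycans.

**Procedure**

1. Use four fluorochromes, giving each glycan a unique pair and leaving a pair unused.
2. Make up each colour by itself, slowly adding streptavidin to reach four polymer molecules per streptavidin. Quench with 28 µM biotin and centrifuge for five minutes at 2,500 × g.
3. Apply viability dye and Fc block in PBS on ice for 20 minutes. Wash with PBS, 0.5% BSA and 2 mM EDTA.
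4. Apply surface antibodies on ice for 20 minutes, then wash.
5. Divide the sample. Leave one part unblocked, and give another 10 µg/mL unlabelled anti-Siglec-9. Try 15–20 minutes on ice without washing, as the best conditions are not established.
6. Withhold probes from one control. Stain the others on ice for 30 minutes, titrating from around 2.5 µg/mL, and wash.
7. Accept only cells positive for their glycan's pair and negative for both other colours. Record multiple binders separately.

**Confirming the fix.** A useful blocker shrinks the multiple binders and preserves single-glycan populations. If nothing changes, try blocking other Siglecs, remembering that antibodies can truly cross-react. Do not borrow a correction factor.

A 30-minute pre-incubation with unlabelled glycan polymer, starting at 100 µg/mL, should reduce only its own population. Run a different sialylated polymer alongside to reveal competition for Siglecs. Check probe identity on antibody-coated beads, and read the detection limit from the unused pair.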